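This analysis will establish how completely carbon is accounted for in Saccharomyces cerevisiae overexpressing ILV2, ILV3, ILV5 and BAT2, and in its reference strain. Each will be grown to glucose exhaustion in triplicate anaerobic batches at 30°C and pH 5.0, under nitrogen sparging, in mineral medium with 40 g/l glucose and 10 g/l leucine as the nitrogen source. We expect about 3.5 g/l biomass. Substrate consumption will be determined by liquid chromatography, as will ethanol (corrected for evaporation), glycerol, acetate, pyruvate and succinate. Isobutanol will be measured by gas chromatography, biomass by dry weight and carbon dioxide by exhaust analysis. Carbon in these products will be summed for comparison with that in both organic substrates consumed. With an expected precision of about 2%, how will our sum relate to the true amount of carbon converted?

Your product list is the usual one for yeast growing on glucose and ammonium. It relies on the nitrogen source bringing in no carbon, so that fusel alcohols remain trace products. Leucine breaks that assumption. Yeast takes its amino group but cannot feed the skeleton into central metabolism. Anaerobically, most of the resulting keto acid is decarboxylated and reduced to 3-methylbutanol, which you aren't measuring.

Nitrogen demand sets the size of the omission. At roughly 8 to 9% nitrogen, 3.5 g/l biomass needs about 20 to 23 mmol/l leucine, of which only around 2 mmol/l enters protein intact. Each remaining molecule gives one carbon as carbon dioxide, which you capture, and five as alcohol, which you miss. That is roughly 100 mmol/l carbon, or up to about 1.7 g/l 3-methylbutanol. Glucose supplies about 1,330 mmol/l carbon and consumed leucine about 130, so the gap is near 7%, well beyond your 2% precision. Any skeleton excreted as the keto or hydroxy acid would also be missed.

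The overexpressed enzymes might add some 2-methylbutanol, but it would take about 0.5 g/l to cost another 2%. With no isoleucine supplied, it must come from new synthesis and will probably be far below that. Nor does the main gap depend on extra BAT2, since the reference strain must also deaminate leucine to grow.

Expect your sum to fall short in both strains, at roughly 92 to 94% of the carbon converted. Add 3-methylbutanol and 2-methylbutanol to the gas chromatography method, correct for their stripping by the nitrogen, and check for 2-ketoisocaproate, 2-hydroxyisocaproate and isovalerate. The leucine-derived products should approximately match leucine consumed minus that incorporated, and including them should close the balance to about your precision.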